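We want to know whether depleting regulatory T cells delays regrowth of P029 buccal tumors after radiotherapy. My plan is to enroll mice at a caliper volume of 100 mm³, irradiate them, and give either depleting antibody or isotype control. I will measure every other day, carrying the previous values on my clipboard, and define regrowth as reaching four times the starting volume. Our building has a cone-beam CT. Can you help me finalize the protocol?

The natural move is to divide each reading by the enrollment value and wait for it to reach four. But in irradiated P029 cheeks followed by one measurer who can see past values, 100 mm³ often corresponds to almost no tumor on CT, probably in part because the jaws take in muscle. Calipers nearly always read above CT below about 200 mm³ and below it at larger sizes, capturing roughly 60% of a change. Mice that seem to start alike may therefore need very different amounts of growth to reach your endpoint. How far this carries between laboratories is unknown, so begin with a check.

1. Shuffle vehicle-injected mice together with implanted mice at your intended enrollment stage.
2. Ask someone who knows neither implantation status nor earlier readings to measure each cheek twice. Reshuffle between rounds, and have them write zero when they feel no tumor.
3. Compare the groups. If they separate in both rounds, blinded calipers may serve for enrollment, but the baselines still need checking against images before you calculate a fourfold increase.
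4. If they overlap, try CT baselines for both randomization and fold-change. Better balance or a better estimate of the antibody's effect is not guaranteed.
5. For repeatable volumes, scan under anesthesia and use automated comparison of the left and right sides of the head. Implant on one side only, allow for probable code adaptation, and inspect for occasional segmentation failures. Scanning up to five mice together takes about as long as calipers, apart from setup.
6. Follow regrowth with the same imaging. Do not call a near-zero scan a cure, because CT's absolute accuracy remains unsettled.

Book the scanner, define regrowth from imaged volumes, and drop the 100 mm³ entry rule unless your blinded colleague can distinguish those cheeks from tumor-free ones.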